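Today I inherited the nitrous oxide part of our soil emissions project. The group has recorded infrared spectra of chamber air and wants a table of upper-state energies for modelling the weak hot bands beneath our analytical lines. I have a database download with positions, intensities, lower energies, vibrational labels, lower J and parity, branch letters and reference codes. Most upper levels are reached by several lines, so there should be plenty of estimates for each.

Ordinarily I would group by upper state and average E″ + ν, the lower energy plus the wavenumber. But that takes upper J on trust from the P/Q/R letter, which can be wrong on many lines whose numbers are fine. Neighbouring levels here lie about 0.84J cm⁻¹ apart, so one wrong letter near J = 30 puts a value some 25 cm⁻¹ off into a group. Even a median fails if such lines dominate it.

So I'll trace the parent list through the reference codes and pair fully assigned lines by exact lower state, position within 0.005 cm⁻¹ and intensity within a factor of two, using the same temperature and abundance conventions. Branch, upper J and upper parity stay out of the match. I'll vary the tolerances to check that the pairs hold.

Where labels differ, I'll check my parsing, find which allowed, trusted upper level reproduces E″ + ν, and correct branch and parity, saving the originals. Then I can average the empirical lines.

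I have no evidence that nitrous oxide is affected. If disagreements prove negligible, the supplied labels will do.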